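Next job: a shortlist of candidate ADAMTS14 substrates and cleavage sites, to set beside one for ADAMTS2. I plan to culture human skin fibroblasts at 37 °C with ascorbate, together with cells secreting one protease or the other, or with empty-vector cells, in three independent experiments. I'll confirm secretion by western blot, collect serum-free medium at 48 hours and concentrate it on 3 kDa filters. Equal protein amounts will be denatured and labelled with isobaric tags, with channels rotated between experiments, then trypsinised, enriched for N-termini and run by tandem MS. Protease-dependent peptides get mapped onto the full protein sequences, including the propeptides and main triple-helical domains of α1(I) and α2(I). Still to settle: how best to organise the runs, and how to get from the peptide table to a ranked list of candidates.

If this shortlist proved wrong despite good controls, I would look first at collagen folding. Unfolded chains could give reproducible, protease-dependent cuts that tissue never sees. Ascorbate supports hydroxylation and cells largely retain misfolded procollagen, so wholesale misfolding is unlikely. Some soluble collagen will loosen at 37 °C, which warrants flagging helical sites but doesn't undermine a candidate list.

Your controls also cannot distinguish new cleavage from altered protein abundance in the medium. That is plausible for collagen, since processing promotes deposition, so analyse some pre-enrichment material too.

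I would go ahead, with ADAMTS2, ADAMTS14 and vector together in one multiplex per experiment. Search with semi-specific ArgC-like cleavage, since tagged lysines resist trypsin, allowing hydroxyproline and pyroglutamate. At 1% false discovery rate, keep tagged internal N-termini, setting aside translation starts and signal-peptide sites. Calculate protease-to-vector ratios within each run and check them against protein abundance.

Rank secreted and membrane proteins by moderated effect size and consistency, starting at roughly twofold in at least two experiments. Merge ragged termini, use known procollagen N-propeptide processing by ADAMTS2 as your benchmark, and classify sites as shared or enzyme-preferred. Validate leading hits with purified proteins, comparing native and heated collagen for helical sites.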